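Given enough surface, contacts too weak to matter singly can hold a molecule quite firmly. People purifying DNA-binding proteins see this on control beads, whose DNA has been mutated to prevent recognition. Many unrelated proteins stick regardless, as does some of the target, which may then be dismissed as background.

Something similar probably happens to pyranine, a dye that sheds a proton under light. Although very soluble in water, it reacts more slowly inside small lipid vesicles, apparently through association with the membrane. Neither a missing binding site nor good solubility guarantees that a molecule stays in solution.

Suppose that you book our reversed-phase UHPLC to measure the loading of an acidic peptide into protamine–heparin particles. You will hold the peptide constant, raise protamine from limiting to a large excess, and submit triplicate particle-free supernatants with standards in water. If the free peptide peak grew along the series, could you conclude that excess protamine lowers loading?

Our column and capillaries are as available to your peptide as those beads and membranes are to their solutes. Your series also changes what accompanies the peptide past them. If protamine helps it through, the later samples will give larger peaks even at identical loading. Against standards with no protamine, they will seem to contain too much free peptide, and you might reject a good formulation.

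We raise this because an acidic peptide can remain partly in a reversed-phase system until the next injection, especially when protamine is low. Why protamine helps is unproven, and a harsher gradient may achieve nothing. For your peptide on our instrument, this is a possibility to exclude before interpreting the trend.

Please bring your highest standard with and without protamine, and we will follow each with a protamine-only blank. Give all standards and separated supernatants 75 µg/mL added protamine (10 µL of 1.5 mg/mL plus 190 µL), checking for turbidity and coelution. Also supply one peptide concentration at protamine levels from that spike up to your highest expected total. If its area keeps rising or carry-over persists, increase the spike and retest before comparing formulations.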